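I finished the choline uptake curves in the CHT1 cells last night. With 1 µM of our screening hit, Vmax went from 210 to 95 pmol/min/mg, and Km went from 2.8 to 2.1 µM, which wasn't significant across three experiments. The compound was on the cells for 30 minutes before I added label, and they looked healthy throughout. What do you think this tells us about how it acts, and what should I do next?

Your hit reduces transport capacity, and my best bet is noncompetitive or mildly mixed inhibition. Simple, rapidly reversible competition with choline doesn't fit. After 30 minutes of exposure, though, you could get the same result from fewer surface transporters, since CHT1 cycles rapidly through endosomes, or from slow dissociation, even at the choline site. A weakened sodium gradient or membrane potential is also possible in healthy-looking cells.

I wouldn't call Km unchanged yet. Pure noncompetitive inhibition predicts 2.8 µM and pure uncompetitive inhibition about 1.3 µM, and yours falls between them.

I'd work in this order, starting with the first two on one plate:

1. Vary the preincubation. Try 0, 2, 10 and 30 minutes at 1 µM, with a short uptake in the linear range. Immediate block favors direct inhibition, while gradual onset suggests slow binding, slow entry or trafficking.

2. Test washout. Treat for 30 minutes, wash three times, and measure uptake 0, 15 and 60 minutes later against washed vehicle wells. Prompt recovery supports reversible binding, while persistent block could also reflect compound retained in the cells.

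3. Measure IC50s at about 0.2 and 20 µM choline, using 10 nM to 30 µM compound. Matching values near 0.8 µM support noncompetitive inhibition. Greater potency at high choline suggests a preference for a state populated during transport. Give each condition its own 10 µM hemicholinium-3 blanks, because endogenous uptake matters more at high choline.

4. Counterscreen with sodium-dependent alanine uptake in the same cells. If that also falls, suspect ion gradients or a general membrane effect.

5. If onset or recovery is slow, measure surface CHT1 by biotinylation or an extracellular tag. A loss of about half would explain your Vmax. Hemicholinium-3 binding alone can't distinguish missing transporters from occupied ones.

If block is fast, reversible and selective, repeat the curves at 0, 0.3, 1 and 3 µM and fit a mixed model globally. Confirm the hit with fresh, purity-checked powder before investing much more.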